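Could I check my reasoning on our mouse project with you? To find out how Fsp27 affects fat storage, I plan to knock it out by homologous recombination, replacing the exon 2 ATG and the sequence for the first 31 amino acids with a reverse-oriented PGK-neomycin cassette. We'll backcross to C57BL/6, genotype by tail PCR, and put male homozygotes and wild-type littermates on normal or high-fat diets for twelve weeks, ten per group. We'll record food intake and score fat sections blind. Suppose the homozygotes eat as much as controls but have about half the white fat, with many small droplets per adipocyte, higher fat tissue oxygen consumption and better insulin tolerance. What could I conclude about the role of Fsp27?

My first thought is whether this allele is a true null, since most of the coding sequence remains. Splicing around the cassette and starting at a downstream ATG could yield a shortened protein. However, the cassette should severely disrupt the transcript, and residual activity would most likely soften the phenotype. To mislead me, a fragment would need to be abundant and do something new, which seems unlikely. A fat immunoblot with a C-terminal antibody would check this.

I also wonder about PGK-neomycin disturbing neighbouring genes. But a neighbour would have to produce precisely the droplet defect I'd expect from losing Fsp27, an adipocyte lipid droplet protein, so I find that a poor competing explanation.

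I would therefore conclude that Fsp27 is needed for normal white fat storage and for forming large, single droplets in male mice. Equal food intake argues against undereating, while the small droplets and higher oxygen consumption fit greater lipid mobilisation and oxidation. Its loss also improves insulin tolerance under these conditions, although that may be secondary to leanness, and a whole-body knockout doesn't establish which tissue drives the improvement.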